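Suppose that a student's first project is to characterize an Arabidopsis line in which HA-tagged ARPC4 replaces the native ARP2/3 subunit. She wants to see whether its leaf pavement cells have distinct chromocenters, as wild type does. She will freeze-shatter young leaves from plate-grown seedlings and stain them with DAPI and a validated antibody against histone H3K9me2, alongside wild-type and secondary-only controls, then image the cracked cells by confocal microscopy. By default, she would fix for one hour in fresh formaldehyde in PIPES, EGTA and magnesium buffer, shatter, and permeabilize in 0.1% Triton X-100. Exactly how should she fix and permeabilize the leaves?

I need to preserve compact heterochromatin and get an antibody into the nucleus. The line carries a tagged ARP2/3 subunit, but she is staining neither HA nor actin, so I have no reason to tailor the fixation to filaments or a membrane-associated pool. Formaldehyde preserves chromocenters well, and an hour in this buffer is ordinary for young leaves.

She will be looking for bright DAPI foci that also carry H3K9me2. Could she lose that signal with the chromocenters still present? The cuticle and wall exclude antibodies, but shattering opens them and she is imaging the cracked cells. Once the wall is breached, 0.1% Triton should give adequate access to fixed nuclei. DAPI also enters far more readily than IgG, so poor access or a masked epitope would leave DAPI foci without antibody staining, and should affect wild type too. That would not look like true dispersal, and I see no need for wall digestion, methanol or antigen retrieval.

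Could she see convincing foci that are something else? Plastid nucleoids take up DAPI and chlorophyll fluoresces, but both lie outside the nucleus, and the secondary-only control reveals autofluorescence and antibody aggregates. Guard cell or mesophyll nuclei could be mistaken for pavement cell nuclei, but confocal stacks place each within its cell outline. Nothing here gives me a reason to think the default is likely to mislead her.

She should go ahead as usual. Using customary values for the details, that means fixing for one hour at room temperature in fresh 4% formaldehyde in 50 mM PIPES, 5 mM EGTA and 5 mM magnesium sulfate, pH 6.9, with the leaves infiltrated and submerged. She then rinses, freezes and shatters them between slides, and permeabilizes in buffered 0.1% Triton X-100 for about 30 minutes before blocking and staining.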